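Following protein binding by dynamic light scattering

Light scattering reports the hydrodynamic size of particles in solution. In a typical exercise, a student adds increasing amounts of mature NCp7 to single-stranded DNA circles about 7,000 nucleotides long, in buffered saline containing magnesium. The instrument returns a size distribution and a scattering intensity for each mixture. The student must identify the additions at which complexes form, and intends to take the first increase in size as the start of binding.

An increase in size comes too late to mark binding. The free circle is an open coil, and NCp7 bridges its segments and draws them inward. Expect the size to fall first, by very roughly a third. The subsequent rise reflects a slower process in which compact particles join together.

To capture the fall, estimate nucleotide molarity in µM as three times the DNA concentration in ng/µL. Divide by 8–10 to find the protein concentration for greatest compaction, and place several points below it. Use the lowest DNA concentration that gives a reliable signal, because concentrated samples aggregate even at the correct ratio. Start with 100 mM NaCl and 1 mM magnesium at pH 7.4, and read separate mixtures after 30 minutes at 37 °C. Avoid linear DNA and surplus protein, since a few aggregates can dominate the scattering.

Assign the descending part of the curve to binding with compaction. Test the ascending part by lowering both concentrations together, which should reduce aggregation. On native agarose, the compact samples should correspondingly migrate ahead of protein-free circles.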